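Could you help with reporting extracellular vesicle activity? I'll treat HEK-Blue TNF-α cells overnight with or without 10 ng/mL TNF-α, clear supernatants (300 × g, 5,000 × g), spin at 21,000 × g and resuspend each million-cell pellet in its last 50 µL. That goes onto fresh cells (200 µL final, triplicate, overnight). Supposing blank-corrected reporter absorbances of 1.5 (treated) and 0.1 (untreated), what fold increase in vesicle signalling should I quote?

Let's ride along with a TNF-α molecule. We start at 10 ng/mL, and overnight some of us are consumed or decay, but many remain free. None of the spins sediments us, so the last 50 µL holds roughly the same concentration as the conditioned medium. We are then diluted to 200 µL and meet fresh reporter cells, which bind us within minutes and activate NF-κB.

Those cells see up to 2.5 ng/mL, or about 0.8 ng/mL if one suspension is split across three wells. This line responds at roughly tens of picograms per millilitre, so even a 90% loss overnight would leave a substantial stimulus. The untreated preparation brings none, and free cytokine could explain the whole difference.

Now let's be the producer cell. We are also a reporter, so we spend the night secreting alkaline phosphatase in response to TNF-α. That stable enzyme travels in the same 50 µL and turns over the detection substrate even if the recipient cells do nothing. A quarter-strength dose of strongly induced medium could give considerable colour, which a medium blank would not remove.

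We therefore cannot quote any fold increase in vesicle signalling. The ratio is 15, but it most likely reflects carried-over cytokine and enzyme. We should wash the pellets repeatedly or use size-exclusion chromatography, then compare them with matched vesicle-depleted supernatant, cell-free TNF-α medium processed identically, and preparations incubated without recipient cells. Only activity above those controls, within the assay's linear range, can be credited to the vesicle fraction.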